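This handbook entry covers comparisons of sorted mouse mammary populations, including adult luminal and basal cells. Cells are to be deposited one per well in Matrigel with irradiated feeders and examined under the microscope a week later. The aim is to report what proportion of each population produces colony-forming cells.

1. Score pilot wells from every population visually, because accuracy differs between populations.
2. Replate each well separately in a colony assay, even if it looks empty. Inspection overlooks about half the CD61+ luminal wells holding colony-forming cells, but few basal ones, creating a false luminal deficit.
3. Compare both scores well by well to expose the misses.
4. Record output per clone separately, since equally frequent clones can differ in yield.
5. If misses change the comparison, report colony-yielding wells divided by assayed wells. If scores agree closely throughout, use inspection.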